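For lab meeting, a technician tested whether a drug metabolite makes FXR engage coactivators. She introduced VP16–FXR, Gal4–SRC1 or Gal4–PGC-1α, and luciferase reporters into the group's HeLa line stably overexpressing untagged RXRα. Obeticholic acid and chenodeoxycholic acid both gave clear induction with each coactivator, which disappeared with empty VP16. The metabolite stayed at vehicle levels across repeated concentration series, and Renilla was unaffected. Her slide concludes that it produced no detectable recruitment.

Her conclusion is sound. Flat results in this kind of assay deserve suspicion when overexpressed FXR has only the cell's endogenous RXR to pair with. Under those conditions, weaker ligands may seem unable to recruit SRC1, and PGC-1α may stay silent even with a strong agonist, despite Gal4 taking care of promoter binding.

These cells already overexpress RXRα, so the partner is supplied. Her controls confirm that the system is adequate: both coactivators respond to the weaker bile acid as well as the potent one, and those responses require the FXR fusion. She has no need to repeat the work with an additional plasmid.

She should finish the figure in the standard way, expressing firefly/Renilla for each treatment relative to firefly/Renilla for vehicle from the same mix. The positive controls belong alongside the metabolite, and the legend should identify the cell line and concentration range. The finding applies to these two coactivators in the presence of RXR, and with that description the slide is ready to present.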